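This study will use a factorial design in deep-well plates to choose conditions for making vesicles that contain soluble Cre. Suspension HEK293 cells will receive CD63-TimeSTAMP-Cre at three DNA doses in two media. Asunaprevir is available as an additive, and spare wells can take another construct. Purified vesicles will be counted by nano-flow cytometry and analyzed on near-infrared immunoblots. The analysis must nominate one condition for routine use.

All candidate conditions will be run without asunaprevir and harvested at about 48 hours. Adding inhibitor and removing it later would leave nearly all Cre tethered, even after prolonged warming, and we would be ranking bands close to background. Uninhibited fusion can still load, probably because cutting is slow. Wells given 3 µM drug will serve solely as uncleaved references. Spare wells will receive unanchored Cre or a DnaB mini-intein construct (C1A, S155D), which is expected to yield more free cargo.

The primary outcome will be the 38 kDa Cre signal divided by particles loaded. The ratio free/(free + fusion) will be secondary, since it ignores how much was packaged. Lysate blots will verify expression.

Values at isolation will be treated as final, with no allowance for later maturation. Evidence for this assumption is only semiquantitative, so the leading condition will be measured before and after 24 hours at 37 °C. It must also show protease protection that detergent abolishes. If no condition supplies enough free Cre, we will revise production and repeat the screen.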